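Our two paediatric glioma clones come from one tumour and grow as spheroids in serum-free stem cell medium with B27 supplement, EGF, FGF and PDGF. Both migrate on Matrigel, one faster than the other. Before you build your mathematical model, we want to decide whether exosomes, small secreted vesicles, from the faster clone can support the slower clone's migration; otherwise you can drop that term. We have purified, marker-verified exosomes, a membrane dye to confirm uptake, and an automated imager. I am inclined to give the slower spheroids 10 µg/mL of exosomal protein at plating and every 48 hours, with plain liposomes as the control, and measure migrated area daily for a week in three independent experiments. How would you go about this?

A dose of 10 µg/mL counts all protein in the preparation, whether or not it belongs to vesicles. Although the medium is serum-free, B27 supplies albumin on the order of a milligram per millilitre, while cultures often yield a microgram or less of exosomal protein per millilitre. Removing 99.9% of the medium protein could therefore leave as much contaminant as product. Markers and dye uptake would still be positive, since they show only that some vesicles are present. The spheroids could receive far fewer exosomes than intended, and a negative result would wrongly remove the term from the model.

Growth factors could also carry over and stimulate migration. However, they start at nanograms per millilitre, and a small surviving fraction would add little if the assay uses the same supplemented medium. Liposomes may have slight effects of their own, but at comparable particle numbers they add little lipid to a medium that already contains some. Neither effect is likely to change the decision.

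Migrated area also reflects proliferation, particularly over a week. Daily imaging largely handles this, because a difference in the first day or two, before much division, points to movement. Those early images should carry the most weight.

Would even a pure, full dose have room to act? The slower clone comes from the same tumour and presumably releases exosomes too, into the narrow spaces of a spheroid already bathed in growth factors. If that background saturates the response, donor vesicles could enter cells and change nothing, despite being able to support migration. Saturation is only a suspicion, but neither liposomes nor higher doses would exclude it. The way to find out is to lower the native supply and see whether donor exosomes replace it.

Run four groups from the start, giving slower spheroids vehicle or the exosome release inhibitor GW4869, each with liposomes or donor exosomes on the proposed schedule. First find an inhibitor dose that reduces vesicle release while preserving viability all week, and check a mock isolate of unconditioned medium for effects of carried-over protein. Keep the term if donor exosomes restore or increase migration. The outcome is uncertain, but this design is considerably less likely to discard a real effect.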